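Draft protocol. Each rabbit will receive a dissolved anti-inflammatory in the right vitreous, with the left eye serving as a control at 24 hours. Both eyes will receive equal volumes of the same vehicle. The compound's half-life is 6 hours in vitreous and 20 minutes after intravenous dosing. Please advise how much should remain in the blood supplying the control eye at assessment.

Comments. Injection trauma should not bias the comparison, because both eyes are injected alike.

Your estimate, though, would use the emptying of one pool to time the filling of another. Anything held up between pools keeps arriving after the first is nearly empty.

Direct transfer puts your plasma peak near 1.5 hours, with under a tenth of that level left at assessment. An intermediate stage as slow as vitreal loss puts it near 9 hours and nearly triples the 24-hour concentration. You could thus underestimate the control eye's exposure at that time. Slow transit can follow intravitreal dosing, but other labs' results are mixed, so run a pilot:

1. Simulate direct transfer and a transit compartment, using transit half-lives of 2, 6 and 18 hours.
2. Collect plasma at 0.5, 1, 2, 4, 6, 9, 12, 18, 24 and 36 hours.
3. Fit the transit rate, holding the vitreal and intravenous parameters fixed.
4. Take the 24-hour exposure from whichever model reproduces the rise, peak and tail.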